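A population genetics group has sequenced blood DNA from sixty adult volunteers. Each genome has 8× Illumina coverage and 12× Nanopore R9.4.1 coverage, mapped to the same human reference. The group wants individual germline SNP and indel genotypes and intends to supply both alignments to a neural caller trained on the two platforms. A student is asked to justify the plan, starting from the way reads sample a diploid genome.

Call the two platforms jointly, as intended. The reason follows from weighing missing evidence against added noise.

Reads land approximately at random. At mean depth d, the number carrying the alternative allele of a heterozygous site is roughly Poisson with mean d/2. The chance of seeing that allele at most once is therefore

P = (1 + d/2) × exp(−d/2).

At d = 30, P is negligible. Extra reads then have little to rescue in mappable sequence, while sparse Nanopore data still introduce contradictory indels in repeats. That is when combining can multiply errors, despite suitable training.

Here, however, d = 8, giving P = 5 × exp(−4), or about 0.09. Nearly one heterozygous site in ten lacks even two supporting short reads. There is no strong Illumina callset to spoil, and the long reads supply about six more observations of each allele.

The practical crossover, near 15× Illumina, does not follow from this formula, and reports are not unanimous. Verify the choice on a held-out truth genome at these depths, requiring (1 − joint F1)/(1 − best single-platform F1) < 1 for each variant type.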